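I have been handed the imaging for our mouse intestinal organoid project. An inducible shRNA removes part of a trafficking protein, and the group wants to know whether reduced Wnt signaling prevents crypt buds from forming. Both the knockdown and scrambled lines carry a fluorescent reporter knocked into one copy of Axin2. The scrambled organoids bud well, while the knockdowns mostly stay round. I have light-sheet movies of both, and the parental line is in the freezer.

Ordinarily I would compare fluorescence between the two lines, but that assumes the reporter is as harmless in depleted cells as in healthy ones. Good budding in the scrambled line cannot tell me that. Weakened organoids might manage short buds until one extra disturbance stops them altogether, and I would mistake poor extension for failed initiation.

I should check whether the insertion disables that copy of Axin2, which itself regulates Wnt. I have no evidence of an interaction here yet, so I need a direct test.

I will thaw the parental line and prepare scrambled and knockdown cultures with and without the reporter, matching medium, induction and degree of depletion. Independent lines will help me spot clonal effects. I will score budding frequency and bud length in brightfield, then compare the knockdown's effect between backgrounds.

My description of the defect will come from the parental background, as will my Wnt measurement, using endogenous target transcripts. If the reporter background changes severity, I will treat it as a modifier. If severity matches at a depletion mild enough to get worse, I can use the reporter under those conditions.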